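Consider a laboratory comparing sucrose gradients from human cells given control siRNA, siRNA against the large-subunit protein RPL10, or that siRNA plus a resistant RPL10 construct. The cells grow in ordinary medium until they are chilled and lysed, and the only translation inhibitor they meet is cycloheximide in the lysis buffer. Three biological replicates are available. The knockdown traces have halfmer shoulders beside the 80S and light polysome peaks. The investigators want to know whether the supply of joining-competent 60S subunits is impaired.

A halfmer is an mRNA carrying an extra 40S subunit alongside complete ribosomes. Halfmers mislead when cells are challenged with anisomycin to measure ZNF598 activity, because the drug induces them even in ZNF598 knockouts. That assay must instead follow the shift from polysomes into 60S and 80S.

Here the growing cells received no collision-inducing drug, and all samples met cycloheximide only at lysis. There is no anisomycin-induced signal to misattribute. The conventional reading therefore applies: halfmers accumulate when initiating 40S subunits must wait for a functional 60S partner. They should be scored directly.

1. Confirm RPL10 depletion and re-expression by immunoblotting, and check that the gradients had comparable loads and identical buffers.
2. Subtract a blank gradient from each trace, and align the traces on their main peaks.
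3. Mark the 40S, 60S, 80S and polysome peaks. Define the halfmer shoulders on the heavy side of the 80S and light polysome peaks, and apply the same boundaries throughout.
4. Integrate each region. Divide the summed halfmer area by total ribosomal absorbance to obtain the halfmer fraction.
5. Within each replicate, subtract the control halfmer fraction from the knockdown value, and do likewise for the rescue. Report the mean differences with their uncertainty across biological replicates.
6. Calculate the ratio of free 60S to free 40S. A lower ratio supports a shortage of large subunits, whereas halfmers with plentiful free 60S suggest subunits that are present but join poorly.
7. Check that the resistant construct returns the profile towards the control, which argues against an off-target effect of the siRNA.

A reproducible increase in halfmers that is reversed by rescue supports an impaired supply of joining-competent 60S subunits. The profile alone does not identify the affected maturation step, which requires further assays of subunit assembly or export.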